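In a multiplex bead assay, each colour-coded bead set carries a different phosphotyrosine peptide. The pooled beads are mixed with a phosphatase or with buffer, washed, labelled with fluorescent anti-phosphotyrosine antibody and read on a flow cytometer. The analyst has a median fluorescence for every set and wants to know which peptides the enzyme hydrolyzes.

Bead brightness is proportional to phosphate remaining times its accessibility to antibody. Relative to buffer, therefore, R = p × a. Hydrolysis lowers p and clinging enzyme lowers a, so R alone cannot distinguish them.

It follows that each factor needs its own test. Matched inactive mutant should leave p unchanged, so any dimming needs another explanation. Anti-enzyme staining reveals protein that could lower a, and stripping, if the beads tolerate it, should restore a. HPLC of reactions with free peptide eliminates a entirely. Name substrates only when that measurement shows product increasing with time.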